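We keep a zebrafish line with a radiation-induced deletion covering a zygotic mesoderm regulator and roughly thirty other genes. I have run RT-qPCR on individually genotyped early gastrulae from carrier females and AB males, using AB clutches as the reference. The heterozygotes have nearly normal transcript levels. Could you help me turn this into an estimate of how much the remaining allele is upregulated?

First mate carrier males to AB females, with your present cross and AB controls on the same mornings. A mother heterozygous for so many genes may provision her eggs differently, elevating even zygotic transcripts and disguising modest compensation as full restoration.

Using linear quantities, divide the heterozygote mean by the control mean in each direction. For that ratio R, the remaining allele's fractional increase is 2R − 1. Base your claim on the carrier-male clutches, since they share the controls' maternal genotype. This concern comes from limited fly evidence, so report both directions to show whether it applies in your fish.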